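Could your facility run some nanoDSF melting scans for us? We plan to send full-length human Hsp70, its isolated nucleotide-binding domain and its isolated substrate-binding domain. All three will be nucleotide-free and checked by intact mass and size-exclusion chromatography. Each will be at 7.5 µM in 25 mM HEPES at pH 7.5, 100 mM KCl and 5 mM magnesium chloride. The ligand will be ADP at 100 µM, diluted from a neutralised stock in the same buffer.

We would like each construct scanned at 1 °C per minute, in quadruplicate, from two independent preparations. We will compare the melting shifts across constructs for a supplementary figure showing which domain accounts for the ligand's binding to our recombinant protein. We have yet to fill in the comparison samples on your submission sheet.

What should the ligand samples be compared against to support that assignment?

The three constructs will have different intrinsic stabilities, so each shift has to be measured from that construct's own unliganded state. What I need to decide is whether adding ADP changes anything else enough to require a more elaborate comparison.

The stock is neutralised and made in the assay buffer, which removes the obvious concerns about pH and solvent. ADP binds magnesium, but 100 µM can take up no more than 2% of the 5 mM present, and its counterions are negligible beside 100 mM KCl. It absorbs a little at the excitation wavelength, but at this concentration in a narrow capillary I would not expect that to move a melting transition. There is also about thirteen times as much ligand as protein, so binding will not seriously deplete it.

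Nucleotide carried through purification could mask a shift, but your proteins will be nucleotide-free. Intact mass and size-exclusion chromatography address truncation and aggregation, and the two preparations will show whether the response is reproducible. I see little to gain from a mutant or a supposedly inactive nucleotide for this assignment, especially as another nucleotide might itself bind.

I expect ADP to stabilise the isolated nucleotide-binding domain and the corresponding transition of full-length Hsp70, with little effect on the substrate-binding domain. The full-length protein may melt in several steps, so I would compare individual transitions. The shifts need not be equal, because their size depends on unfolding energetics and domain contacts as well as affinity. An unchanged substrate-binding domain would not alone exclude binding there, but alongside positive shifts in the other two constructs it would support your assignment well.

I am confident that the ordinary comparison is sufficient. On the sheet, please list each construct without ADP, from the same preparation and at the same 7.5 µM, with an equal volume of buffer replacing the ligand stock. We can scan those alongside the ADP samples in quadruplicate as you propose.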